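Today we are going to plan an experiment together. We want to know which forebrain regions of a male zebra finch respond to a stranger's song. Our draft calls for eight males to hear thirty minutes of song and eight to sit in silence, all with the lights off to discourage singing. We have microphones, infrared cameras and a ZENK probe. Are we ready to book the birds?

ZENK reports what a bird did as well as what it heard. Hopping induces it around the anterior song nuclei and lateral to HVC and RA, and a finch hearing song will happily hop in pitch darkness. Our draft would credit all that to hearing.

What we need is eight still listeners. If half stay awake, quiet and still, eight divided by one half means booking sixteen for playback, perhaps more, plus spare controls. The evidence for that half is slim, so film a pilot first.

Then have a blinded scorer count hops, steps and wing movements during the session and the hour before. There is no standard cutoff, so take one from resting controls before anyone sees a section. Now comes the part that matters most: actually use it. A bird above the cutoff, in either group, leaves the primary comparison.

Wherever still listeners exceed still controls, you may say hearing-responsive. Examine the movers separately, and call label found only in them movement-associated. Finally, report how many you set aside, because you may have kept the less responsive males.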